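A hasty reader would call an HIV strain resistant to any antibody that never inhibits it by half. Yet some antibodies level off below that mark on many strains while having real activity. Scoring at 20% inhibition recovers it, provided that control antibodies show this to exceed background.

In sequencing RNA from single nuclei, profiles rich in mitochondrial RNA are customarily rejected as damaged. In tumors with dying regions, many belong to real cancer cells, which are then undercounted. Both rules were drawn around familiar positives, so their mistakes all fall on one unfamiliar group.

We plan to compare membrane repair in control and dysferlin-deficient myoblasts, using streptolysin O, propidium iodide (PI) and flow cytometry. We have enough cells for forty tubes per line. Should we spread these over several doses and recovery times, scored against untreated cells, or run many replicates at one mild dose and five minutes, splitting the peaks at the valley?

The valley, like half-inhibition, demands a strong signal. Slightly leaky myoblasts would go uncounted, as the tumor nuclei do, but with an added cost: they would swell the repaired total. Replication cannot correct that, and gentle wounds with long recovery may conceal slow repair altogether.

Choose the first design. Partial defects can hide this way in fibroblasts, but laboratories report mixed results, so treat it as a suspicion to test in myoblasts.

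1. Bind toxin on ice for five minutes, starting with 50–300 ng/ml.
2. Warm to 37 °C with calcium for one to two minutes, keeping a five-minute set for comparison. Chill, then add PI.
3. Confirm similar wounding of both lines without calcium.
4. Fix the gate at the 99th percentile of each line's live no-toxin peak, and compare the percentages above it at every dose.
5. Overlay the histograms, and report any intermediate population or rightward shift of the dim peak.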